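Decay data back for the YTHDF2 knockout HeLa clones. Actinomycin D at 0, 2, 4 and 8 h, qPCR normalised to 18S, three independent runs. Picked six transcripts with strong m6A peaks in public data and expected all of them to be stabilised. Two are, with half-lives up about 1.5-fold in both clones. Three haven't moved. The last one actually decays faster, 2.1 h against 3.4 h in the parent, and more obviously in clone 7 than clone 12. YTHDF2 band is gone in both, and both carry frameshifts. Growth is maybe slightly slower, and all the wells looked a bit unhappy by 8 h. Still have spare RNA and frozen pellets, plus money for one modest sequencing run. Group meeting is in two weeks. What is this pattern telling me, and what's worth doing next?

This looks like a real knockout with a modest, transcript-selective effect, which is normal for YTHDF2. YTHDF1 and YTHDF3 can compensate, and a public m6A peak doesn't establish that YTHDF2 controls that transcript's decay. Your two stabilised transcripts are good candidate targets. I wouldn't build on the faster one yet, since its unequal size in the clones suggests clonal variation or an indirect effect.

The assay may also be blurring things. By 8 h your cells are stressed, and actinomycin D blocks rRNA synthesis too, although existing 18S is very stable. Refit each run using only 0 to 4 h, inspect the raw 18S Cts, and compare decay rates with confidence intervals. Then rerun spare RNA against a stable mRNA such as GAPDH. If the faster decay disappears, it was probably technical. If the three unchanged transcripts barely decay in the parent, call them unresolved, because you couldn't have seen stabilisation.

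Before group meeting, blot the pellets for YTHDF1 and YTHDF3, and for YTHDF2 with an antibody to a different region to exclude a truncated product. The most useful new experiment is YTHDF1 plus YTHDF3 siRNA in the parent and both clones, sampled at 0, 1, 2, 4 and 6 h. Add parent cells given the METTL3 inhibitor STM2457, around 10 µM for 24 to 48 h, if available. Stabilisation after paralogue knockdown in the clones supports redundancy, while no response to either treatment suggests m6A isn't driving decay. Afterwards, rescue with wild-type versus binding-deficient YTHDF2 is the best test of all three changes.

Hold the sequencing money until those results are in. I'd then spend it on SLAM-seq of the parent and both clones, which estimates turnover without actinomycin D. If that won't stretch to replicates, sequence your nine existing 0 h samples and ask whether published YTHDF2 CLIP targets rise as a group, bearing in mind that this measures abundance only.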